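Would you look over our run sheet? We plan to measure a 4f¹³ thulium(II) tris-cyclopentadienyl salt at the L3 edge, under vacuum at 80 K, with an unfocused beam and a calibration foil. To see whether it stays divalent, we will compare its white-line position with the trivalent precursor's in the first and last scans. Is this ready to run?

You are judging identity by where a signal falls, which fails if two candidates fall together. Cell biologists can mistake a newly made protein for a piece of a larger kinase because the two would match in size and antibody binding. The equivalent among lanthanides is a 4fⁿ5d¹ ion, whose white line usually sits within 1 eV of the trivalent one, leaving oxidation hard to see.

Your ion, though, is 4f¹³. Its added electron enters the 4f shell and lowers the white line by 7–8 eV, so the two oxidation states give separate peaks.

Run it as written. Any thulium(III) will absorb 7–8 eV above the divalent white line, at the precursor's position, and growth there between the first and last scans will show oxidation during the run.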